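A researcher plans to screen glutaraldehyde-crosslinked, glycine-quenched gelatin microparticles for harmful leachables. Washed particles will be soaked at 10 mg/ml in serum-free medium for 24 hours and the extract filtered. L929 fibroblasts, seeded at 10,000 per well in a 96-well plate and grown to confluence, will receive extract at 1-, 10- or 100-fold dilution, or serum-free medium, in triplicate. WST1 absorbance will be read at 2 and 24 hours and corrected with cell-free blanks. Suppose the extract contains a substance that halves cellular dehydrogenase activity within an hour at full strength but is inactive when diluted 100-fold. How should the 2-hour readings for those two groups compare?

WST1 is reduced to a soluble coloured formazan using reducing equivalents from cellular dehydrogenases. Blank-corrected absorbance therefore reflects both the number of cells in a well and the activity of each cell.

Unequal cell numbers could distort the comparison, but a difference approaching twofold would be needed to mimic or cancel this effect. All wells are seeded alike and grown to confluence, which tends to even out small seeding differences, and triplicates average the remaining scatter. Two hours is also far too short for appreciable differences in growth, since L929 cells take roughly a day to double.

The full-strength extract should therefore give about half the corrected absorbance of the 100-fold dilution, which should match the serum-free control. For example, if the control reads 1.0, expect roughly 1.0 for the diluted extract and 0.5 for the undiluted extract. If the reagent is added together with the extract, colour formed before inhibition is complete will put the latter somewhat above 0.5. The screen should clearly detect the harmful leachable at 2 hours.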